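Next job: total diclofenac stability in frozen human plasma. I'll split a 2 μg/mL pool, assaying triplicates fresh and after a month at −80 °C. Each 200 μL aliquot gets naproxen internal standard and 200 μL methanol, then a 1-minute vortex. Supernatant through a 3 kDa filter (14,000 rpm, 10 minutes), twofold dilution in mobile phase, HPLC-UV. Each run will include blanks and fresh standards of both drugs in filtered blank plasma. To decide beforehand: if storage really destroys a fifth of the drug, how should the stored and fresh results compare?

Diclofenac is more than 99% protein bound in plasma, and a 3 kDa filter retains albumin along with anything still attached to it. The methanol goes in first and should release much of the drug, but one volume is a light precipitation, and some drug may stay with the protein or stick to the membrane. Standards made in already filtered plasma will not capture the protein loss, and naproxen may only partly correct it, so the absolute concentrations could read low.

For that to upset the stability comparison, the fraction recovered would have to differ between fresh and stored aliquots. Both come from one pool and get the same solvent, mixing and filter. Diclofenac is about 7 μM against roughly 600 μM albumin, so binding is far from saturation, and dropping from 2 to 1.6 μg/mL will not appreciably change the fraction bound. A month at −80 °C is also unlikely to alter how the plasma extracts in 50% methanol. The loss therefore cancels in the ratio. At an illustrative 70% recovery, the results would be 1.40 and 1.12 μg/mL, still a fifth apart. Fresh standards in each run take care of changes in detector response over the month.

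The stored result should be about 80% of the fresh result, within replicate scatter, or 1.6 versus 2.0 μg/mL at full recovery. Proceed as planned and report stability as the stored mean divided by the fresh mean.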